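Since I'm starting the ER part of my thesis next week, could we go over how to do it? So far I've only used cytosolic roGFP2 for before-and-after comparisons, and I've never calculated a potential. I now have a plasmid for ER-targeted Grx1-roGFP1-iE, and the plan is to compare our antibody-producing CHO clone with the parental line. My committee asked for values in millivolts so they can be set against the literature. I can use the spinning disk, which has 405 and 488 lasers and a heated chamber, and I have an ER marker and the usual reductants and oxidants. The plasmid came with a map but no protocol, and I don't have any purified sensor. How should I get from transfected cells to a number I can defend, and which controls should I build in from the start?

Calibrate each line in the cells against fully reduced and oxidized endpoints, then use a published midpoint. You don't need purified sensor.

1. Image 24 to 48 hours after transfection at 37 °C. Confirm ER localization, choose moderate expressers, and include untransfected cells for background.

2. Collect 405 and 488 images with the same green emission filter and fixed settings. Record baseline, then 10 mM DTT, wash, and add 1 mM diamide, waiting for each plateau. Run an untreated dish to check bleaching.

3. Calculate the background-subtracted 405/488 ratio, R, within an ER mask. The oxidized fraction is OxD = (R - Rred) / [F(Rox - R) + (R - Rred)], where F is oxidized divided by reduced 488 intensity.

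4. Calculate E = E0 + 13.4 ln[OxD/(1 - OxD)] in mV. The midpoint of free roGFP1-iE is about -236 mV at pH 7.0. Fusing Grx1 may make it roughly 5 mV more negative, so use a value for your exact construct if available, or note that uncertainty. It affects comparisons with the literature but cancels between your lines. Subtract about 6 mV per 0.1 unit above pH 7.0, and state your assumed midpoint and pH.

5. Compare both lines on at least three days, treating days as replicates.

Pilot the endpoints first, because this sensor's range is small and it may be mostly oxidized in the ER. Expect values around -210 mV. Above 90% oxidation, report a limit. If the ratios are too noisy, block thiols with NEM and measure OxD on a nonreducing blot.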